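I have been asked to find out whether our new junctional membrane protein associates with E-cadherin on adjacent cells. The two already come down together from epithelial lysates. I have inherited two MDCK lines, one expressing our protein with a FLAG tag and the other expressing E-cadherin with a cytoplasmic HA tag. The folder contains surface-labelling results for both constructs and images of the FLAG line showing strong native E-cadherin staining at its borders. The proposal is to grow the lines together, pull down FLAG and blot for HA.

Does the bait cell lack anything obvious that it would have in tissue? Some baits capture a neighbour's partner only when the same partner is also in their own membrane. If the host lacked E-cadherin, I would need an extra mix with a distinguishable copy added to the bait cells. But the FLAG line already has plenty of its own at the junctions, and HA marks only the neighbour's copy. The proposed mix will do.

I will seed the lines together and give them about 48 hours in contact. Parental cells mixed with the HA line will show background without bait, and the FLAG line mixed with parental cells will show antibody cross-reactivity. I will also pool lysates from the two lines grown apart.

After precipitating FLAG, I will blot inputs and precipitates for both tags and divide HA by recovered bait. Signal above the controls will support a complex between cells, possibly an indirect one. Otherwise, I will record that none was detected under these conditions.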